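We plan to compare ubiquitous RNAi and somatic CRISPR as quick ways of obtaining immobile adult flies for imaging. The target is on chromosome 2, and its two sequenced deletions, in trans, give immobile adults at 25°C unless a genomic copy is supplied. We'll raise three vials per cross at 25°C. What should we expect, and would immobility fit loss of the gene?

Two methods judged by one vague symptom can give false reassurance, much as several physical tests can approve a milled powder without showing that its drug is intact. RNAi and somatic CRISPR can both immobilise flies when nulls are healthy, probably through unrelated side effects. An untested gene therefore needs a null, followed by reagent tests in that background if the null is normal.

That trap needs the requirement to rest wholly on evidence that side effects could mimic. Yours rests on inherited deletions and rescue, at your own temperature, so the requirement is already established.

Run the crosses as planned. Expect immobile adults wherever depletion is strong enough, and read that as consistent with the mutants. Invert the vials before eclosion so that you can collect them.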